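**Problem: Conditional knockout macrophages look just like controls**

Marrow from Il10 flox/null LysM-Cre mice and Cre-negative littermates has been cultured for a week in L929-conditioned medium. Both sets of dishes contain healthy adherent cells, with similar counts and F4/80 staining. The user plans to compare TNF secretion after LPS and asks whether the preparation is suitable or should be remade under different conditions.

The standard practice is to pair a floxed allele with a null and use L929 medium, and its weakness appears when progenitors need the targeted gene to survive. With Casp8, for example, a lone excision may eliminate young cells and enrich those that never recombined. That target calls for trying flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF without necroptosis blockade, then checking deletion, because laboratories have had uneven results.

Here the target is Il10, which macrophage progenitors do not need for survival. Deleted cells face no comparable selection, so normal growth is expected and the null allele remains an advantage.

**Action:** Keep the cultures and the usual medium. Plate equal cell numbers, rest them overnight, and add 10 ng/mL LPS, leaving some wells untreated. Collect supernatants at 6 and 24 hours for TNF. As for any conditional knockout, confirm recombination by PCR and loss of the product, here by IL-10 ELISA on stimulated wells. No new cross is needed.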